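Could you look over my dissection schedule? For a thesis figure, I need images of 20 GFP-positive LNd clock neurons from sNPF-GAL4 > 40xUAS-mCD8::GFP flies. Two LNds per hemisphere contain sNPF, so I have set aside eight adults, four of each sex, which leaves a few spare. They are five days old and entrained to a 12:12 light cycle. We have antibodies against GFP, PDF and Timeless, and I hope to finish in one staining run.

Those eight brains could easily give you just a cell or two. A driver can reproduce only part of its gene's regulation, and sNPF-GAL4 seldom labels clock neurons even after antibody staining of that reporter. Budget for about zero LNds per hemisphere in females and fewer than 0.5 in males. The same goes for s-LNvs.

Make this run your pilot, keeping the sexes apart. Fix around ZT20, eight hours after lights-off, and locate the clock cells with Timeless and PDF before looking at GFP. Bright mushroom bodies will tell you that the cross and stain worked.

Then calculate brains needed as k/(2rf), with k the cells wanted, r the positives per hemisphere and f the fraction of hemispheres you can count. If your males gave r = 0.2 and f = 0.8, twenty cells would take about 63 brains. If r is near zero, try another driver.

The evidence behind my estimate is thin and concerns one line, so let your own counts decide. A knock-in may do better, but needs its own pilot.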